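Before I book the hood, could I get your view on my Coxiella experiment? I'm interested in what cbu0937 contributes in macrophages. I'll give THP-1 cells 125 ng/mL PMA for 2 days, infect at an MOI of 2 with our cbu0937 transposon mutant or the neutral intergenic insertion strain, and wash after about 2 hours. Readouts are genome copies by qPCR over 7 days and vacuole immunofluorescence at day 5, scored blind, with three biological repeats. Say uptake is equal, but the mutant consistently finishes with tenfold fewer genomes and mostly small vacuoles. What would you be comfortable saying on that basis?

Let's follow a bacterium through the week. It is swallowed, survives the wash inside a phagosome, and finds its compartment acidifying over the next few hours. That activates its metabolism and secretion system, and over several days it enlarges the vacuole and divides. At day 5 we are looking well into that growth phase. Our mutant gets in equally well but ends up with fewer descendants in smaller compartments, so the trouble comes after entry.

Could its host have changed underneath it? PMA-treated THP-1 cells can detach over a week, taking bacteria with them. However, both strains meet the same cells and handling, and we would need roughly 90% selective loss to create this gap. That would be obvious on the coverslips and would not readily explain small vacuoles in the remaining cells. Likewise, qPCR counts dead bacteria, but lingering DNA would tend to understate a defect.

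Next we ask what the bacterium is actually missing. The intergenic strain controls for carrying the transposon and its markers, but not for effects on neighbouring genes or a second mutation. Either would have to produce most of a tenfold defect while leaving a strain that we can still propagate. That is possible, and repeats of one clone won't exclude it, but the disrupted gene is the likelier cause. This limits how firmly we name the gene without undermining the phenotype.

So I'd book the hood. With that result, we could say that the cbu0937 insertion mutant enters THP-1 macrophages normally but has a substantial defect in intracellular replication and vacuole expansion, implicating cbu0937 in intracellular growth. Before writing that the gene is required, we would want complementation or an independent mutant. We would leave the mechanism open, because poor growth can produce small vacuoles and vice versa, and an axenic growth curve would tell us whether the defect extends beyond macrophages.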